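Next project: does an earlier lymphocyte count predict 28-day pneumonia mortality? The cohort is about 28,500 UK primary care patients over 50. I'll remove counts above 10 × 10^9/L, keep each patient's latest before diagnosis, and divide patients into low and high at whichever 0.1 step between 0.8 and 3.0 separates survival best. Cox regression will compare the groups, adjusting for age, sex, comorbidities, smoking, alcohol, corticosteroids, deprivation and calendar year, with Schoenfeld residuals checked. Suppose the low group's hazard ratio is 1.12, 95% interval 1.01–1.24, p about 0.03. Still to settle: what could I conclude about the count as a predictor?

The interval and p value would have their usual meaning if the threshold had been fixed in advance. Here, however, 23 thresholds are tried against survival, and the winner is tested on the same deaths as though it were the only comparison.

Neighbouring thresholds share most of their patients, so these are not 23 independent tests, but the range is wide enough to give chance several opportunities. With no true association, such a search would yield a nominal p below 0.05 roughly 30–40% of the time. A selected p of 0.03 corresponds to a corrected value of roughly 0.2–0.4, when even a doubling would remove significance. The hazard ratio is also biased away from one, and its interval ignores the selection. The large cohort, covariate adjustment and Schoenfeld checks do not repair this.

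Splitting the count could also hide a real relationship. If risk rises at both very low and high counts, two groups would blur the pattern, so a weak result does not establish that the count is useless.

This result would therefore not show that the count predicts 28-day mortality, nor validate the chosen threshold, because it is about what the search could produce from noise. The better analysis keeps the count continuous, using a prespecified restricted cubic spline, and tests whether it improves on the covariates alone. If a threshold is needed, it should be fixed beforehand, for example at 1.0 × 10^9/L, or assessed by resampling that repeats the entire search and then validated in separate patients.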